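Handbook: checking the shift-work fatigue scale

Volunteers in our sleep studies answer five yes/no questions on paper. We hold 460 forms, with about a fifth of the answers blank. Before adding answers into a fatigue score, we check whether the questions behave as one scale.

1. Leave blanks missing. Inserting the likeliest answer for that person and item makes it a fixed function of other answers. The Q1 fit test may then reject a true Rasch model most of the time, even with completely random gaps. Refitting does not repair this.
2. Fit the observed answers by marginal maximum likelihood, which keeps false rejections much nearer 5%.
3. If you need filled cells, preserve chance variation. For volunteers answering at least three questions, draw "yes" with probability 1/(1 + exp(δ − θ)), using estimated item difficulty δ and fatigue θ.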